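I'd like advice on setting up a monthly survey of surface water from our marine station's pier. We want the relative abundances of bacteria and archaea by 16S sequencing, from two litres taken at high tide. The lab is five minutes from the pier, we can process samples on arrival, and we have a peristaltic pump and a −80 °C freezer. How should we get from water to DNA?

Most people would worry about the community changing in the bottle, but five minutes leaves little time for that.

I would think harder about the harvest, because whatever you collect will stand for everything that was there. When recovery favours some members over others, the total shrinks and the proportions move towards the survivors. Anatomists meet this when they dissect a retina: the sparsely populated rim gets trimmed away, and the remainder gives too high a cell density even if counted perfectly.

If you choose the customary 0.22 µm membrane, your rim will be the small and slender cells. Their groups will look scarcer than they are, and larger cells commoner. Most abundant taxa will still appear, so a convincing species list won't warn you.

In coastal water, about a tenth of the prokaryotes pass such a filter. Allow 9-15% for polyethersulfone, as a starting estimate that changes with membrane material. The filtrate is enriched in Pelagibacterales, small Actinobacteriota and Marine Group II archaea.

So pump the water through 0.22 µm and then through 0.1 µm, freeze both membranes, and extract and sequence each. Keep the membrane type and volume constant. Every month, count whole water and both filtrates by flow cytometry, including dim cells, to learn what share each membrane caught and what escaped even the finer one.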